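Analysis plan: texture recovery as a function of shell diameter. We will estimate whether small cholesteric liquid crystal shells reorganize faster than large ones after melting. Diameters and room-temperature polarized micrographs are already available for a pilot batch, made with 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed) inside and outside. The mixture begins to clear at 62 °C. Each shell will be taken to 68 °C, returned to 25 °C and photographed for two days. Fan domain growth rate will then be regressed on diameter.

Before collecting recovery data, we will remake the shells with 5 wt% PVA of at least 98% hydrolysis in both aqueous phases. The pilot formulation can survive heating yet burst seconds after cholesteric order returns, leaving nothing to regress. High hydrolysis preserves shells through this transition and largely removes the anchoring change near clearing, so that change will not serve as a timing marker. Because the survival evidence is qualitative and covers one mixture family, we will first count intact shells in each size class before and after a complete cycle.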